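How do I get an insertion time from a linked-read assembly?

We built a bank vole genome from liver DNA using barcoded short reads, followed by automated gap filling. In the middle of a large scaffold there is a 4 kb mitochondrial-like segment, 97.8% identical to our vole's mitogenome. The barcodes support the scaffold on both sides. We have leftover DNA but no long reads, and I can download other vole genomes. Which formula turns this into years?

Verify that 97.8% before putting it into any formula. Barcodes support the placement, but the interior was built from short reads, and liver supplies mitochondrial reads in huge excess. They may have replaced the insert's own bases. A segment that is really around 90% identical would then look roughly a fifth as old. This explanation is an inference, and plenty of high identities are real.

Start by searching independent assemblies of bank voles and their relatives with your two flanks. Only a direct join between them counts as an empty site. Paste two copies of your mitogenome end to end, align every recovered insert to that, and put the identities side by side. This matters most, because they should barely differ. Be suspicious if yours leads by several points, particularly over other bank voles.

If they disagree, or nobody else has the insert, amplify it from your leftover DNA with primers in the nuclear flanks and sequence the product. If you cannot, report an unverified identity and say that the true age may be much greater.

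Next, set bounds. The insert predates the split of species that share it and probably postdates the split from those with empty sites. Look at several genomes to guard against introgression and assembly mistakes.

Now keep corroborated alignments longer than 150 bp and drop the control region. For a recent insert (under roughly 10 million years, over 80% identity), reconstruct the clade's ancestral mitogenome, of age T. Wherever it differs from the modern one, see which base the insert has. If a fraction f are modern, the age is (1 − f) × T. Overwritten bases would bias this as well.

For an older insert, divide its Kimura distance from mtDNA by Vmt + Vnuc. The general mammalian Vnuc is about 2.2 × 10⁻⁹ per site per year. For Vmt, take that segment's distance between each species pair, divide by twice their divergence time, and average.

Finally, see whether your bounds and the insert's branch in a mitochondrial tree fit the answer. Mismatches are common, so publish a range. If distant voles share an almost identical insert, revisit the sequence. Agreeing copies plus empty sites in close relatives make a young age believable.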